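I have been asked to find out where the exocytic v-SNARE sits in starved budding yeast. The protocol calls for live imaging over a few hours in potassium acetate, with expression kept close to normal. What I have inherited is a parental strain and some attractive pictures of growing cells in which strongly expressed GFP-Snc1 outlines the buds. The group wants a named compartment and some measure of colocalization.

Those pictures owe much of their brightness to overexpression, so I cannot plan around them. Once I lower expression and starve the cells, Snc1 will be a haze nearly everywhere. I might then report that there is no compartment, when Snc2 would show it clearly. The haze would not even tell me that Snc1 is inactive.

So my main construct will be GFP-Snc2, with one N-terminal tag and the SED5 promoter at the native locus. I will make the Snc1 equivalent too, since the difference is unexplained and may not hold in our background.

To name the compartment, I need something that stays in the membrane when Golgi PI4P drops. Sec7 is peripheral, and I would have to validate it. Drs2 and Tlg2 are integral trans-Golgi proteins, so I will take Drs2-3xmCherry and establish its overlap with Snc2 myself.

I will image during growth, early in starvation and near three hours. Before calculating Pearson correlations, I will count cells with foci in each color, because correlating a haze with a punctum tells me little.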